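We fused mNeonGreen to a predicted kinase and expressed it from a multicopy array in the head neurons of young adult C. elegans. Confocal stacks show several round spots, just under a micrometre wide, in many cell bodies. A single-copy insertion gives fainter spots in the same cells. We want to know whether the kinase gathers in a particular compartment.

The camera records where the fluorophore is, so a spot can arise from clustering by either kinase or tag. Although monomeric in vitro, mNeonGreen alone can form largely immobile foci in worm neuronal cell bodies, prominently when overexpressed and weakly at single copy.

Both explanations therefore predict fainter spots at lower dose, and both allow spots after switching termini. Separating them requires removing each candidate in turn.

First remove the kinase. Express mNeonGreen alone, matching promoter, expression, neurons and age, and compare spot size and frequency in unsaturated images.

Then replace the tag. Rebuild the single-copy fusion at similar expression with monomeric EYFP (A206K), which stays diffuse by itself. Avoid mCherry, which also aggregates.

Kinase-driven spots should survive the swap, be absent from the matching tag-only control, and agree with a marker or antibody. Until they do, call them possible tag aggregates. Poor recovery after photobleaching cannot decide, because genuine stable structures can behave similarly.

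Evidence for this artefact is limited and comes from unfused tags, so let these controls judge your fusion.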